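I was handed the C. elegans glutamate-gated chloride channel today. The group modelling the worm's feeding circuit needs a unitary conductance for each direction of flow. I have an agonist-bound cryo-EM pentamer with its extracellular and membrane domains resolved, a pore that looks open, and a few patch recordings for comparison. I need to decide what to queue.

Ordinarily I would fix the backbone as deposited, but that could lock the extracellular side portals too narrow, throttling chloride entry and faking rectification. So I will first run about four 1 µs replicates with no voltage and a free backbone, keeping glutamate lightly tethered. After the portal widths settle, I will take at least two representative frames whose pores remain hydrated and restrain each to itself at 5 kcal/mol/Å² for the voltage runs. This is unproven for anion channels, so I will check both directions against the patches and the deposited model.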